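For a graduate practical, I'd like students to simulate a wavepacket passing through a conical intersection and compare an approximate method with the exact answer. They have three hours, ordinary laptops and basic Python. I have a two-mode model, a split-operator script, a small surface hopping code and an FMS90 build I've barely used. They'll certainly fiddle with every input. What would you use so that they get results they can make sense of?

I'd use the split-operator script as the exact reference and surface hopping as the approximation, and leave FMS90 out. Fiddling with either script mostly produces errors students can diagnose. Spawning thresholds interact, and a poor choice can suppress transfer while norm and energy still look perfect.

Put both in one notebook with a shared Hamiltonian and initial wavepacket. Start with a 128 by 128 grid, a 0.1 fs step and 100 to 200 fs of propagation, which should take seconds for typical molecular parameters. For hopping, use about 500 Wigner-sampled trajectories, giving population errors of about 0.02, with a 0.1 fs nuclear step and smaller electronic substeps. Vectorize over trajectories, and check convergence and timing on a slow laptop beforehand.

The main trap is comparing different populations. Split-operator codes usually work diabatically and surface hopping adiabatically, so start both on the upper adiabatic state, away from the intersection, and plot adiabatic populations for both. Use the fraction of trajectories on each surface for hopping.

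Allow 30 minutes to reproduce your default, 45 for convergence tests, 75 for physics and 30 for discussion. Have students predict what happens when they change the coupling strength, initial momentum and offset from the intersection, one at a time. Expect reasonable agreement on the first passage and poorer agreement after recrossings, where coherence matters. Overlaying trajectories on the exact density is especially instructive, since a symmetric passage can show a geometric phase node that hopping misses.

Since they'll change everything, provide a reset cell and automatic warnings for energy drift and density reaching the edges of the position or momentum grid. Split-operator propagation conserves norm even when the answer is wrong.

For fast finishers, add a decoherence correction or Ehrenfest dynamics, which shows how a mean trajectory fails to branch. If spawning itself is on the syllabus, give them precomputed, converged FMS90 results to compare.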